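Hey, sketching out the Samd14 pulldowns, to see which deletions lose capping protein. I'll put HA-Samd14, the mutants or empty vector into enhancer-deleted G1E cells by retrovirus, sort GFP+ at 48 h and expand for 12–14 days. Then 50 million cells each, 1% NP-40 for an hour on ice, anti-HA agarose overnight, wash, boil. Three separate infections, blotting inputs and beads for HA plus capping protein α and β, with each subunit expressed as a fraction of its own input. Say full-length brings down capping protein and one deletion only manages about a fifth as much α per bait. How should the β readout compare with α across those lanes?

The main thing to weigh is how tightly α and β hold each other compared with how tightly Samd14 holds them. Capping protein is an obligate heterodimer whose subunits are extensively intertwined and unstable alone. An hour in NP-40 and a night in the cold should not separate them, so anything lost during binding or washing leaves as a pair.

On amounts, 50 million cells at roughly 0.5 to 1 pL each, with capping protein around 1 μM, would supply roughly 25 to 50 pmol. That is tens of nanomolar in a millilitre of lysate. Bait or bead capacity might limit capture, and a weakened mutant might shed capping protein during washes, but these affect both subunits equally. Unequal percentage recovery would need a large unpaired pool of one subunit in the input, which is unlikely for the endogenous protein. An α antibody specific for one isoform could introduce a difference, but only if Samd14 strongly favoured one α isoform.

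Detection is the other possible limit. If full-length bait recovers, say, 1% of the pool, the mutant would give roughly 50 to 100 fmol, or a few nanograms of each subunit. That is normally enough for a western, although any empty-vector background should be subtracted.

I'd expect β to track α across the lanes. Each as a fraction of its own input, the two should be about equal within a lane, with the deletion giving about a fifth of the full-length β per HA bait and empty vector near background. Their agreement would reflect reduced recovery of the intact heterodimer, without telling you which subunit Samd14 contacts.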